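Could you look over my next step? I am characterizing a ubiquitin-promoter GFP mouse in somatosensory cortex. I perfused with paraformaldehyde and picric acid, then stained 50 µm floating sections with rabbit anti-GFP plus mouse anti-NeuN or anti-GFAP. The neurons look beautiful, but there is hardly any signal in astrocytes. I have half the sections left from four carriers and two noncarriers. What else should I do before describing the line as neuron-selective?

Restain adjacent sections with and without heat retrieval before making that claim. Aldehyde fixation probably conceals GFP epitopes, and astrocytes can disappear from the stain while neurons still look excellent.

Put carriers and noncarriers in both groups. Wash the sections, then give one group 15 minutes at 80°C in 0.1 M Tris (pH 8.0) plus 50 mM glycine. Cool and rinse in phosphate buffer.

Block everything in phosphate buffer with 10% horse serum and 0.4% Triton X-100, then add primaries at 1:1,000 in that solution, allowing 12 hours at 4°C for each step. Use S100β or SOX9 too, because GFAP misses many cortical astrocytes. Wash, apply secondaries at 1:1,000 overnight at 4°C, wash and mount.

Keep confocal settings constant, set thresholds from matching noncarrier sections, and calculate the GFP-positive share of each marker population. If heating increases it with blank controls and intact tissue and markers, use retrieval throughout. The benefit is not established across fixatives and antibodies, so keep your original protocol if nothing changes.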